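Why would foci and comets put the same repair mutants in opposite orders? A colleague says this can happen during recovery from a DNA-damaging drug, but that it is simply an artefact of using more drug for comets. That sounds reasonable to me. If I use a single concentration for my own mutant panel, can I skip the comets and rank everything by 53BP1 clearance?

Your colleague may be right about dose, but is surer than the evidence allows. The reversal occurs with TDP1 variants in quiescent RPE-1 cells after camptothecin. H493R holds on to its foci, whereas H263A mostly clears them and nevertheless has the worse neutral comet result. Chromosome fragments also show lasting breaks in H263A.

The comet ranking does come from twice the concentration used for foci. But it is also conceivable that H263A cells mark their remaining breaks too weakly to sustain foci, in which case the discrepancy would survive at equal doses. Running only foci at one concentration would not distinguish those accounts, or show whether your panel is affected at all.

Treat wild type, empty vector and all your mutants identically. Measure both foci and neutral comets before treatment, at washout and a day later, comparing each line with its own untreated cells. Above all, include the mutants that seem to recover. Drop the comets from later repeats where the two agree, and use the comet order wherever tails survive the loss of foci.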